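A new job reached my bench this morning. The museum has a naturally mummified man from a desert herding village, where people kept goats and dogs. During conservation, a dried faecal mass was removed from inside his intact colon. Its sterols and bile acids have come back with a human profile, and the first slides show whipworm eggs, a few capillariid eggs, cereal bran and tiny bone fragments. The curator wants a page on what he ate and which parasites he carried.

Do I have any reason to doubt whose faeces these are? That doubt arises with loose coprolites from places where dogs lived. Such a piece can have convincingly human lipids and still be rich in dog DNA, so I would sequence it and compare dog with human reads before crediting its contents to a person. Bone fragments and capillariid eggs would move it up my queue.

This mass, though, came from inside the man's colon. The village dogs cannot have left it there, and the lipids simply agree with the anatomy. I see no need to spend material on identifying the producer.

I will go ahead with the ordinary work: rehydrate a weighed portion, identify and measure the eggs, calculate eggs per gram, and sort the food remains. The bran and bone go down as things he swallowed, and the whipworm as evidence of infection. I will word the capillariids more cautiously, since their eggs can pass straight through after a meal of animal liver. Then the curator can have her page.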